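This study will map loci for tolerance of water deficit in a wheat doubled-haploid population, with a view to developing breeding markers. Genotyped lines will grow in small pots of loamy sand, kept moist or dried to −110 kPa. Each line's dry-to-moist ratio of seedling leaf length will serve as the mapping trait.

Before mapping, we will compare root-zone penetrometer readings from spare planted pots in both treatments. Moderate drying can approximately triple this soil's resistance, and equivalent resistance shortens wheat leaves under ample water and nitrate. A locus could therefore reflect tolerance of hard soil.

Nutrient supply and drying rates will be matched. Hardening's contribution to stunting is not established, and our readings cannot quantify it. We will present resistance with matric potential and annotate all loci as affecting response to soil drying, reserving water-deficit claims for experiments that separate the stresses.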